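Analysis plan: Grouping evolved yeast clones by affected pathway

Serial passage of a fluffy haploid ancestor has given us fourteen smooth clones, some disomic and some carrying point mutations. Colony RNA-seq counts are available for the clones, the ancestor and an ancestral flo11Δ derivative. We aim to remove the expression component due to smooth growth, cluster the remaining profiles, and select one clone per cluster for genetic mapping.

The clusters will depend on which profile we subtract. Deleting FLO11 provokes a broad response that reaches its own regulators, TEC1 and MGA1, although smooth growth itself may change little. Subtracting that profile would erase real signal from clones that repress FLO11 and introduce its mirror image into the others.

We will therefore construct two independent cis3Δ isolates and sequence them with fresh ancestor and two flo11Δ isolates. Because cis3Δ has support from only one background, we will require that it be smooth and retain most FLO11 expression on our plates. Failing that, we will try other structural genes.

Log2 fold changes will use the ancestor from the same batch. Extra chromosomes will be excluded from normalization, and their log2 values reduced by one.

The least perturbed of the equally smooth mutants will supply the morphology estimate. We will subtract its values only for genes that shift similarly across smooth strains, and then cluster. Clones that repress FLO11 and resemble flo11Δ will be annotated as consistent with reduced Flo11, pending restoration of its expression.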